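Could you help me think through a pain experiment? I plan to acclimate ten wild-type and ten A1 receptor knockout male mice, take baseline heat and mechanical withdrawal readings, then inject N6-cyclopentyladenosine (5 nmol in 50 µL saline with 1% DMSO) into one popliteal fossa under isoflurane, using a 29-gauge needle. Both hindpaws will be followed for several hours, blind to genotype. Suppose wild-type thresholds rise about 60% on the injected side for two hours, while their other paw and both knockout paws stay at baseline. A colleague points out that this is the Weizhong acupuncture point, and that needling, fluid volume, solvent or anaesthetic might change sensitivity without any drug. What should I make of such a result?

Your colleague's alternatives can be checked by following the injection. Isoflurane reaches both sides of every mouse, so it cannot readily explain a one-sided, wild-type effect. The fluid and 0.5 µL of DMSO bathe the same nerves in knockouts, so pressure block or solvent injury should appear there too.

The drug starts at 100 µM, ample for A1 receptors even after considerable dilution and binding to tissue. Some will spread along the leg and some enter the blood, where it could cause sedation or cooling and slow withdrawal. The unchanged opposite paw argues strongly against that mattering here.

Needling is the subtler possibility, because tissue injury releases ATP, which becomes adenosine. That effect could also be one-sided and absent in knockouts. However, cells take up or deaminate adenosine within seconds to minutes, whereas cyclopentyladenosine resists breakdown. One brief puncture is unlikely to sustain a 60% rise for two hours, unlike prolonged needle manipulation.

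I would read this as local, A1-dependent antinociception, very probably produced by the drug. Vehicle-injected wild types would measure any small needling contribution, and I expect they would stay near baseline. The result does not identify the responding cells or show that the acupuncture point is special.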